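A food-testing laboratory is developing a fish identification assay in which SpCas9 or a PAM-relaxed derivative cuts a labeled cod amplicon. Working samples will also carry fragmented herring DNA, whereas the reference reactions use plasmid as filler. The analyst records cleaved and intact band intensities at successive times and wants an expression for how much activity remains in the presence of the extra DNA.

Usually one compares normalized rates at one DNA mass, which discards yield. If a fraction A of targets reacts with rate constant k, then dY/dt = k(A − Y), so Y = A(1 − exp(−kt)). Dividing by the plateau cancels A. Yet A is what sheared genomic DNA can collapse, relative to equal plasmid, while wild-type k barely shifts. Relaxed variants may yield nothing detectable, leaving k undetermined. Therefore, titrate each DNA separately and report both A/A₀ and k/k₀, where zero denotes no competitor. Herring DNA's potency is uncertain until measured this way.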